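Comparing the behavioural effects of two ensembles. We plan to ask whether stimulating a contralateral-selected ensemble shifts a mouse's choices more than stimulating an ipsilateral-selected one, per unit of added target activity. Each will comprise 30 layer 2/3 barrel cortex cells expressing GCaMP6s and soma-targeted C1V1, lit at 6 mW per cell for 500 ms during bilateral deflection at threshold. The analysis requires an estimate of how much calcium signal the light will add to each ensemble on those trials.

Estimate added activity class by class, starting with full credit for the light-only response in well-driven contralateral targets and reduced credit in the others. On average, the former keep their whole light response on top of touch, while untuned and ipsilateral-preferring targets gain about 0.1 ΔF/F less. Ensembles that look matched under light alone can thus receive unequal boosts during the task, and a uniform discount conceals this.

1. Randomize the trial order, with about 15% each of light, bilateral deflection, both and blanks, and 40% unilateral deflections. This keeps drift from favouring one condition.

2. Identify light-activated targets and assign side preference by rank-sum test on the unilateral trials, at p < 0.05. An ensemble's name is a poor guide, since around two in three activated targets will be untuned.

3. Compute D = P + S − C per class, from the light, bilateral and combined means at 500–1,000 ms. The activity added to touch is C − S, which equals P − D.

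4. Pilot this over a few sessions at working power and one reduced power. Confirm that D is about zero in well-driven targets and positive otherwise, and note any dependence on P, which matters if you adjust power to balance the ensembles.

5. Total the contributions. Suppose each ensemble has 21 activated targets with P = 0.25. With seven well-driven contralateral cells, one gains 7 × 0.25 + 14 × 0.15 = 3.85 in summed ΔF/F. With none, the other gains 21 × 0.15 = 3.15. That difference of over 20% could be mistaken for greater behavioural potency.

6. Account separately for untargeted whisker-responsive neighbours, because they shed about a fifth of their sensory response, and more near clusters of activated targets.

7. Divide each ensemble's choice shift by its own class-weighted total, using your pilot's D values, and compare those ratios.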